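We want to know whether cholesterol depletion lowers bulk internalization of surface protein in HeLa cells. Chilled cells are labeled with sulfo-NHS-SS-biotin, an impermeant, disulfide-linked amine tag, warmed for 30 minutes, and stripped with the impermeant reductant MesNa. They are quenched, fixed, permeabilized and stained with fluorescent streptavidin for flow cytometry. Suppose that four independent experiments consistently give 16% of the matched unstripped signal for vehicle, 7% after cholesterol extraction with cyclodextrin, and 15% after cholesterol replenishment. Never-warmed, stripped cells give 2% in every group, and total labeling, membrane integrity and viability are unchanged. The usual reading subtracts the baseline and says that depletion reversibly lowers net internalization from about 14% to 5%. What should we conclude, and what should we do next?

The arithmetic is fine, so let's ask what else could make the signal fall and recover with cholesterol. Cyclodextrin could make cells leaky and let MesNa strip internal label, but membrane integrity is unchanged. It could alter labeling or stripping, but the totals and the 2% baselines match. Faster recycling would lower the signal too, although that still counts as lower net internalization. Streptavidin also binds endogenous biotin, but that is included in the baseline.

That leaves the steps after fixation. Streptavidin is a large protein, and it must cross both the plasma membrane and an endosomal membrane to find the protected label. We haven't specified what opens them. That belongs in the methods, but permeabilizing fixed cells is routine, and we have no observation suggesting that it failed. Warmed cells stain well above their cold controls in all three groups, so streptavidin is reaching internal label in each.

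Do we need to drive the 2% baseline lower before trusting the numbers? Suppose we removed it completely. We would read about 14%, 5% and 13%, which is what subtraction already gives us. Leftover surface label could mislead us if we were naming individual internalized proteins, but we are measuring total fluorescence per cell, and an equal offset cannot produce either the fall or the recovery.

So I would accept that cholesterol depletion reversibly lowers net bulk internalization in these cells, from about 14% to 5% at 30 minutes. It repeats across four independent experiments, reverses when cholesterol is returned, and occurs with labeling, integrity and viability unchanged.

Let's write that up and move on to mechanism, using short warming times to estimate entry and a chase followed by a second strip to estimate recycling. Labs get different residuals after MesNa, so we should keep checking our own with never-warmed, stripped cells in those experiments.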